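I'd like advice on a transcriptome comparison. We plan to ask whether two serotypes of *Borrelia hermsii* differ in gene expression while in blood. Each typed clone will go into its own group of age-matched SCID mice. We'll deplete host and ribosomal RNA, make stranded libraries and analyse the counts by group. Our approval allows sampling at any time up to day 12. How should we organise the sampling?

Your groups are defined by a state that the organisms can leave during the experiment. When such a change is spontaneous and inherited, taking away the pressure that normally reveals it doesn't stop it. The starting type remains, but the group label describes a shrinking share of the cells.

For you, that means gene conversion at the vmp expression locus in both groups, despite the lack of antibodies. Bulk RNA would average founders with variants. Real differences could be diluted, and you might conclude that serotype has little bearing on the other genes.

By day 10, you should anticipate mixtures in most SCID mice. The evidence is slim and comes from cultured samples, and it isn't known why variants exceed the calculated few percent. Their proportions are also unmeasured, so you can't apply a correction factor.

Sample both groups on the same day, as soon as RNA yield allows. Find that day with a pilot starting at day 3, treating it as a candidate only, since the finding of no detectable switching comes from mice with normal immunity. Keep DNA from both inocula and from every blood sample, and compare their expression-locus digests and traces. Set a purity limit beforehand, deep-sequence any doubtful amplicons, and make libraries from samples that meet it.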